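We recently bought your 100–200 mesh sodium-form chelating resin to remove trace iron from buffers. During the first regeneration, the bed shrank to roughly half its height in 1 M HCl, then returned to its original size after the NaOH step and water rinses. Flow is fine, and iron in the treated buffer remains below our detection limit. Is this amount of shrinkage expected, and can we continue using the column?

Yes, that shrinkage is expected, and you can keep using the column. Iminodiacetate chelating resins lose roughly half their volume when acid converts them from the sodium form to the hydrogen form, because the protonated groups hold much less water. NaOH reverses this. Full recovery of the bed height, good flow and undetectable iron all indicate that it is working properly.

For future regenerations, the usual sequence is two bed volumes of 1 M HCl, five of water, two of 1 M NaOH and five of water, using low-metal reagents. Leave headroom for reswelling, and don't lower a flow adaptor onto the shrunken bed. If channels appear, simply reslurry the resin and let it settle.

Freshly regenerated resin can make the first fractions alkaline, so run buffer through until the outlet pH matches the inlet before collecting.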